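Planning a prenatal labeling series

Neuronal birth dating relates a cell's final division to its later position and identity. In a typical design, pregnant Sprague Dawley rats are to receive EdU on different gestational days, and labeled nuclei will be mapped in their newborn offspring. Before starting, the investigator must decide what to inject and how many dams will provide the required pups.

These decisions are linked. Litter size at birth is reduced after EdU doses above 25 mg/kg, an effect thought to reflect toxicity. The customary BrdU dose of about 50 mg/kg therefore makes untreated breeding averages unreliable. At 10 or 25 mg/kg, those averages remain reasonable, although evidence for detectable labeling at 10 mg/kg is merely informal.

The recommended dose is 25 mg/kg, administered once between embryonic days 12.5 and 17.5. It labels distinct populations according to the day chosen. Its effect on postnatal survival remains undetermined, as does its tolerability on other days, with repeated injections, or in other strains or mice. Such designs require a pilot.

Treat the first two or three dams, compare their live births with untreated records, and stain one pup from each litter using freshly prepared click buffer. Nuclei should be easy to count, and later injections should mark more superficial cortical layers. Weak signal in regions born on the injection day calls for better detection before a larger dose. When yield and labeling are both adequate, finish the series at 25 mg/kg.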